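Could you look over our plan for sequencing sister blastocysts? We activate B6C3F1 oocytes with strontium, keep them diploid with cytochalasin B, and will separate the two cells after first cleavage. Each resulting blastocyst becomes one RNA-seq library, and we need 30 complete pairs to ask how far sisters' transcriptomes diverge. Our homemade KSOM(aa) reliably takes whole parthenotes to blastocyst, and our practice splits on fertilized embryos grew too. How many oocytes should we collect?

Leave that number open until you have grown split parthenotes. They can largely fail in KSOM(aa) that supports both groups you tested, even when nearly all survive separation. Sequencing needs two blastocysts per pair, so this could cost you most of your samples.

Start with SAGE 1-Step, a commercial single-step human IVF medium, and pilot it beside another, such as G-TL. Give each about 25 split parthenotes from shared activation batches, with intact parthenotes and split fertilized embryos as controls. Split within five hours of cleavage. Culture cells singly in 75 µL in round-bottomed 96-well plates for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.

Score pairs giving two, one or no blastocysts. Then collect 30/(a × s × q × r) oocytes, where a is the diploid 2-cell fraction, s is pair survival after splitting, q is the two-blastocyst fraction, and r is pair recovery through sequencing. Use a lower confidence bound for q.

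The evidence comes from one laboratory and the cause is unknown, so let your pilot decide.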